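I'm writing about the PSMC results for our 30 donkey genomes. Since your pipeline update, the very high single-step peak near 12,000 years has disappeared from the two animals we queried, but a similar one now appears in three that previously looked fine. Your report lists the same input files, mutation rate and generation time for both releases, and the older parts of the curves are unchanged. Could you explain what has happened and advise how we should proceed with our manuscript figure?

The likeliest explanation is that the update split PSMC's first time interval. A very high single step is a known fitting artefact, and splitting can remove it in some genomes while triggering it in others, so one setting may not suit all 30. The run records are needed to confirm this, but please do not interpret these peaks as population expansions.

1. Compare the interval pattern (-p) and the -t, -r and -N settings between releases, using the logs or .psmc headers.
2. If those match, compare software versions and the intermediate .psmcfa files, since filtering can change despite identical starting data. Running an old .psmcfa through the new release separates fitting from preprocessing.
3. Rerun all 30 under one release with the unsplit `4+25*2+4+6` as well as `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. Peaks that come and go with the pattern are probably artefacts.
4. For each animal, choose the pattern that minimises single-step spikes, keeping the unsplit one if all are clean. Do not select against rises spanning several steps. Check that the older history agrees across patterns, and run 100 bootstraps per animal with its chosen pattern.

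Build the figure from those selected curves, without mixing releases. If a peak persists under all three patterns, start all curves just older than the unstable steps, or shade that period as unreliable, since PSMC has little resolution there anyway. The smoothest curve is not necessarily correct, so confirm any recent differences between animals under a shared pattern and cross-check recent trends with SMC++. State the settings, selection rule and each animal's pattern in your methods and put the comparison in the supplement. Conclusions resting on the older parts of the curves should stand.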